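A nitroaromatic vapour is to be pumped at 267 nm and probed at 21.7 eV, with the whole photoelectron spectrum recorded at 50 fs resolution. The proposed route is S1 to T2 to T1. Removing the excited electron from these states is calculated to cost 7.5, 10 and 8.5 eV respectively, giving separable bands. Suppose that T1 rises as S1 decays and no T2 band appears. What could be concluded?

An absence is being inferred from one detector applied to several forms, which is unsafe if some form cannot trigger it. An antiserum against a protein's tail, for example, can miss that protein entirely once the tail is tagged.

In photoelectron work, a slow intermediate can probably hide when its configuration leads to a cation state above the probe's reach. This requires an energy shortfall. Here the most demanding state, T2, releases electrons with about 21.7 − 10 = 11.7 eV, and its band would be distinguishable from its neighbours.

The ordinary reading therefore holds: little population accumulates in T2. Either it empties much faster than it fills, or the route bypasses it. Fit the S1 decay and T1 rise with a shared time constant, convolved with the instrument response.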